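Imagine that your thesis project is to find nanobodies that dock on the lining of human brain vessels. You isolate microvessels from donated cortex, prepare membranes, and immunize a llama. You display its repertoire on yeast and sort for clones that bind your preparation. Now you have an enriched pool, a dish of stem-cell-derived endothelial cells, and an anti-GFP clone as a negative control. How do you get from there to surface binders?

Think about what the llama actually saw. Vessels come wrapped in basement membrane, and some survives fractionation. You may therefore own more matrix binders than surface binders. Your cultured cells secrete matrix as well, so both kinds will outperform anti-GFP. Could you clean up at the end with collagen? That would probably fail, because matrix contains many other antigens.

Instead, let the target cells build your trap. Grow an extra plate, allow four to six days of matrix deposition with dextran sulfate, and remove the cells with detergent and ammonium hydroxide. Avoid enzymes, which would digest your bait. In round one, and in every later round, give the yeast two cold hours on that matrix. Only those left unbound go on to live cells, and only those that bind there get regrown.

Now divide the fraction recovered from cells by the fraction recovered from matrix. Below one, matrix is winning. You want well above one, with cell recovery clearly beating anti-GFP. This practice rests on limited evidence, so test your final clones on both substrates.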